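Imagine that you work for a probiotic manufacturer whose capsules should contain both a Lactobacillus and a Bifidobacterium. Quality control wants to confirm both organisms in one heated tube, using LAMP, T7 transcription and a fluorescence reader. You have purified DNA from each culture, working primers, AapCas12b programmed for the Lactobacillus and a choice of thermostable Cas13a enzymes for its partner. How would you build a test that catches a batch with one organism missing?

Most people would reach for TccCas13a and its favorite mixed-base RNA reporter, trusting Cas12b to stick to DNA. But activated AapCas12b can attack many RNA reporters, that one included. A capsule containing only Lactobacillus could glow in both colors and pass. Your negative control would give no warning, because its Cas12b never turns on.

Now, this pair does work in some hands, and nobody knows why outcomes differ. So your first and most important move is to put only Lactobacillus DNA into the mixture and watch the RNA color. Check each activated enzyme against each reporter too, at your running temperature, with matching no-target tubes. For Cas12b, take about 100 nM enzyme and guide, lots of target and 1 µM reporter in amplification buffer. If the colors stay separate, carry on with TccCas13a.

If they do not, exploit the fact that AapCas12b leaves poly(U) alone. Give it a poly(T) DNA reporter, and detect Bifidobacterium with HheCas13a, which prefers poly(U). Before you commit, screen primers and guides and prove that HheCas13a gives a readable one-pot signal, because that is not guaranteed.

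Do you want a third color? With crosstalk present, TccCas13a can serve only as the internal control. Lactobacillus signal must then count as showing a valid sample, and complete darkness means an invalid run. TccCas13a also nibbles poly(U), which you can limit by using less of that reporter.

Set up at 56 °C for sixty minutes, with 80 nM of each enzyme–guide complex and 4 µM DNA reporter, plus 1 µM poly(U) and 2 µM mixed-base reporter as needed.

Finally, run a blank, each target and every combination. Take away the blank and divide each channel by its top corrected reading. Plentiful Lactobacillus must leave the Bifidobacterium color at baseline. If a false glow needs active Cas12b and survives leaving out Cas13a, swap the reporter.

The three-color recipe is only lightly tested. Rescreen whenever you change buffer, temperature or Cas12, and separately validate crude capsule powder and blends overwhelmingly rich in Lactobacillus.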